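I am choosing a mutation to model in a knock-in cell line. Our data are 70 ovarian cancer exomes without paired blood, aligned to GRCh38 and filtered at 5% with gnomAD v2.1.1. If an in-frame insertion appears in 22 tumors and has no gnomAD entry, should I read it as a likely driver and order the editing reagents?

Hold the order. Older gnomAD annotations on GRCh38 can miss very common alleles, so an inherited polymorphism could give exactly that pattern. No entry means the frequency is unknown.

Normalize your calls and reannotate with v4.0 or later exomes and genomes, plus a local population panel. Set aside variants above 5% in your patients' ancestry in any source, sparing known somatic hotspots. Keep them tagged and recoverable, because some may be artifacts. If the insertion survives, confirm that it is absent from carriers' normal tissue before building the line.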